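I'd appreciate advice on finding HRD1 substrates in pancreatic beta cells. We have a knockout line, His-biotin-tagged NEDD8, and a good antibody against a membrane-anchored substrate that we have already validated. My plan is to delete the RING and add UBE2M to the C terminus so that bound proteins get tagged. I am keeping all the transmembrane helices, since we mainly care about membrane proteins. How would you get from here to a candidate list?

Make that construct one of three. With a multipass ligase, preserving the architecture can leave you with plenty of fusion and hardly any labeling, and a membrane target does not necessarily need an anchored bait.

From HRD1's cytosolic tail beyond the RING, pick the smallest region that could plausibly contact substrates, plus a longer version covering the adjacent interaction region. Consider segments annotated only as binding other degradation machinery. Fuse each to UBE2M.

Introduce the three separately into your knockout line with tagged NEDD8, alongside unfused HRD1. Check expression, but base your choice on whether overall NEDD8 conjugation rises and your validated substrate becomes modified. Require both. The precedent for short fragments is AMFR, and HRD1 could rank differently.

Take two passing constructs, if you have them, through nickel and streptavidin purification and mass spectrometry, with UBE2M alone and a binding-defective fragment as controls. Tail fragments may miss clients that HRD1 recognizes within the membrane or from the lumen. Confirm candidates through binding and denaturing ubiquitination assays with intact HRD1.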